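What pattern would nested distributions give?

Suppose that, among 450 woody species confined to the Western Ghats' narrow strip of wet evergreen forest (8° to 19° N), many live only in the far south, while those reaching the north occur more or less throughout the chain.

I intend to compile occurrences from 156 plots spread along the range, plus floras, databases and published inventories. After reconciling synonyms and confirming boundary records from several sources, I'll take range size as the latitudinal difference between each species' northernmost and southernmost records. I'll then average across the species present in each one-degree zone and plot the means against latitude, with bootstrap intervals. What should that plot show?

Let's draw each species as a bar starting near 8° N, some short and some reaching 19°. For a seedling, living farther north means waiting longer for rain each year. Species that endure that wait can plausibly also grow in the south, alongside those that cannot. The adults stay rooted for decades, so our records should reflect where they persist.

Could bar length misrepresent range? It ignores width, but in a narrow north-south strip, width would have to vary enormously to reverse the contrast between local and chain-wide species. Two endpoints could mislead too, but we've reconciled names and corroborated boundaries, and remaining errors are probably fractions of a degree against differences of many degrees.

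Now we slice the bars by zone. Southern slices cut short and long bars, while northern slices cut only long ones. The same species recur, so neighbouring means and their intervals aren't independent, though that doesn't change the shape.

We should see mean range size rise northward, from a low southern value set by the share of restricted species towards roughly 10 to 11 degrees. The northern bootstrap intervals may be narrow despite fewer species, because their spans are so alike. That is a Rapoport-like pattern, produced by narrow-ranged species dropping out.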